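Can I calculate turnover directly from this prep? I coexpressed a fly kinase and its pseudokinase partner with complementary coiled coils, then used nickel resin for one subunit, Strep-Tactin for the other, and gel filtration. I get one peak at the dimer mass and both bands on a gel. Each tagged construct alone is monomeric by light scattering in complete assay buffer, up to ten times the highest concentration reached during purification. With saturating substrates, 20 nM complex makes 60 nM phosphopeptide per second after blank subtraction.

Best answer: Yes. Divide the initial rate by the complex concentration. Your 60 nM per second divided by 20 nM gives a turnover of 3 per second.

That calculation goes wrong when one subunit also forms a stable dimer with itself. Such a homodimer can persist through coiled-coil pairing and both affinity columns, then elute alongside the intended complex. The gel still shows two bands, but the rate averages two different enzymes, and you need their proportions to interpret it.

Your light scattering answers that concern. Both constructs remain monomeric, with their tags attached and the assay components present, well above any concentration you use. There is no competing homodimer to occupy the peak, and free subunits would be smaller than the species you collected. You have no reason to apply a mixture correction or make interface mutants.

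Finish as you would for any enzyme. Use the linear part of each progress curve, repeat with independent preparations, and carry the error in protein concentration into the result. Report it as turnover per tethered complex, with the buffer and temperature.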